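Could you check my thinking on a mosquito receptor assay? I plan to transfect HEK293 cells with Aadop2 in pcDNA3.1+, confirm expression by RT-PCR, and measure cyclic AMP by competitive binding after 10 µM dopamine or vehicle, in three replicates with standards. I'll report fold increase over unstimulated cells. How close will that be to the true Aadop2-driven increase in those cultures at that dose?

I'm picturing a cell as the dopamine arrives. If it carries Aadop2, a D1-like receptor coupled to Gs, 10 µM should drive cyclase strongly, and cyclic AMP should rise within minutes. An untransfected neighbour sees the same dopamine, so I wonder whether it could contribute through its own receptors. HEK293 cells have β-adrenergic receptors, but dopamine is a weak agonist there, and their native dopamine response is usually small. If the culture rose roughly tenfold and the host added half a basal unit, only about 5% of the increase would be misassigned. The host would matter if the whole response were only around twofold, which is less likely with a strongly expressed Gs-coupled receptor.

Then I think about the wait before lysis. Dopamine oxidises, receptors desensitise and phosphodiesterases remove cyclic AMP. Over a normal incubation of some tens of minutes, fresh dopamine at this dose should remain ample. Desensitisation and breakdown shape the real response at that time, and prompt lysis preserves it. Any constitutive receptor activity would raise the baseline and lower the fold change, but that too is a real property of these cultures.

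I'd expect your fold increase to be close to the true Aadop2-driven response to dopamine, probably within ordinary assay error of roughly 10–20%, provided the samples fall within the standard curve. Any host contribution should be a slight overestimate. Empty-vector wells with and without dopamine would cheaply document that, but I wouldn't expect them to change your conclusion.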